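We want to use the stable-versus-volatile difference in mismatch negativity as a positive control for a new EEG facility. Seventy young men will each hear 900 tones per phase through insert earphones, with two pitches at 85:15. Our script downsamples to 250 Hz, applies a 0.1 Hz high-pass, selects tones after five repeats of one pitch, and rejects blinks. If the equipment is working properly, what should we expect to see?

**Best answer:** Your pass mark rests on how much an effect varies, measured after most candidate observations have been set aside. Subtraction cancels the signal that conditions share, while their independent noise accumulates. A selection that comfortably supports the basic effect can therefore be too sparse for its variation.

Here the basic effect is the mismatch, pooled over both phases, and you should see it very clearly. The phase difference is smaller and has about twice the measurement error. Your script gives it only around 60 trials per cell before blink rejection, with drift adding to the noise. It may reach significance or it may not, even with seventy people and faultless equipment. You could spend weeks hunting for a hardware problem that doesn't exist.

For a more dependable control, change the script to accept a pitch change after at least two identical tones, in either phase. Take tone three of every run as the standard, so that both types meet the same minimum history. This nearly doubles the counts and reduces measurement error by almost 30%. Leave the filter alone, since a much stronger high-pass can distort the waveforms that you're trying to validate.

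Write the acceptance test before recording. Look for larger mismatch in the stable phase, including central electrodes at or just before 200 ms, and judge it on the two-tone labels, with the five-tone labels reported only as a sensitivity analysis.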